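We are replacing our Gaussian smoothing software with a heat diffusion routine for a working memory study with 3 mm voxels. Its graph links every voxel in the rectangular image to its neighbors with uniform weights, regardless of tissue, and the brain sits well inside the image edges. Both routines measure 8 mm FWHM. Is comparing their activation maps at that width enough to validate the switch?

Comparing at equal FWHM is the standard approach, and its weakness appears when anatomical cuts or masks leave one smoother fewer voxels to average. That smoother can then look better by doing less. Your graph keeps all its connections, however, and diffusion on a uniform grid closely approximates a volumetric Gaussian. Matching width is therefore appropriate.

Go ahead at 8 mm. Process the same runs both ways, hold the model and threshold fixed, and inspect Dice overlap and voxelwise differences. Switch if the discrepancies fall within a tolerance you set beforehand.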